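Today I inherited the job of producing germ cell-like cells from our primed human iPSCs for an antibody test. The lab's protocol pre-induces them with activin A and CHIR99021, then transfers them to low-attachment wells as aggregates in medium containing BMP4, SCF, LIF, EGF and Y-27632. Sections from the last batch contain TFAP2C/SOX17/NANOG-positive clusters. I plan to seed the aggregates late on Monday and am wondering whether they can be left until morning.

An overnight wait matters when a matrix overlay drives specification in attached cells without added BMP4. There, 4% Geltrex must go on about 2 hours after seeding, with ROCK inhibitor kept until 24 hours, because a next-day overlay gives only epiblast-like or amniotic cysts.

My cells are pre-induced aggregates receiving BMP4 directly, so that timing rule does not apply. I will seed on Monday, leave them overnight and follow our protocol unchanged, confirming the batch with the usual three-marker stain before handing it over.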